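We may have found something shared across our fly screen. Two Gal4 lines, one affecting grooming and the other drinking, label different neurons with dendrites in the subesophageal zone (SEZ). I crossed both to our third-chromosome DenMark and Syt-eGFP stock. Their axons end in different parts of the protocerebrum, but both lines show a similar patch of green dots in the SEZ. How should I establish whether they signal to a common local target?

The first thing your lines have in common is the reporter. That stock can produce aberrant green SEZ labeling, and a patch recurring with unrelated drivers is just what should raise suspicion. More brains or narrower drivers would not remove it.

Start by mating the stock to flies with no Gal4. Dissect, stain and scan their offspring together with both lines, holding all settings constant. This test matters most, since the artifact has only been described qualitatively by one group and its cause is unknown.

If the patch appears without Gal4, label it as background in your legend. Real terminals could still lie within it, so make membrane-labeled clones from each line and examine single optical planes. Credit only dots that follow those branches and are clearly brighter than the range among controls. Tagged Bruchpilot-short, with a driverless control of its own, can help with borderline signal.

If the controls are blank and the dots follow your cells, pursue the shared target. Make no claim of local output before then.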